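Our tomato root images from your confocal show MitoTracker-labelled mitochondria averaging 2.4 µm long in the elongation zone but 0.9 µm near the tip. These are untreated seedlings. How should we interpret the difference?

The likeliest explanation is a real developmental difference. Dividing cells near the tip commonly have small, rounded mitochondria, while expanding cells can have longer ones, and both your means are plausible for healthy roots. Length alone cannot tell you whether fusion or fission has changed.

Check the measurement first, by overlaying the outlines on the raw slices. Neighbouring mitochondria can merge in projections, and streaming in elongating cells can stretch them during slow scans. They also tend to align with those cells, whereas in meristem cells more will cross the optical section and look short. If the difference survives fast single frames and hand tracing of isolated organelles in stacks, it is probably sound.

The other possibility is stress at the tip, since coverslip pressure, low oxygen and excess dye can all cause rounding. Image a fresh root immediately, with a spacer and about 100 to 200 nM dye, then again after 15 minutes. Shortening over time implicates the mount or illumination.

For reporting, compare the same cell layer at defined distances from the tip in six to ten roots, using paired values from each root. A gradual rise in mitochondrial length with cell length would support the developmental reading. Describe the values as lengths of stained mitochondria, since MitoTracker Red can exaggerate length in Arabidopsis. That is uncertain in tomato, so check an unstained mitochondrial GFP line if you need native lengths. Keep the zones separate in later experiments, because a treatment that shortens the meristem could otherwise appear to change mitochondrial size.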